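# Planning ER+ breast cancer metastasis studies in aged mice

In female NSG mice over a year old, the FGFR1-amplified ER+ lines UCD65 and UCD12 form brain and extracranial metastases after intracardiac injection without added estradiol. Because estradiol drives UCD65 metastasis in young mice, it is easy to underestimate disease in unsupplemented aged mice. With UCD65, expect extracranial growth in essentially all aged mice and brain lesions in about four fifths, though brain disease progresses more slowly than in young supplemented mice.

Growth in aged hosts depends partly on tumor FGFR1, and UCD65 progresses similarly without ovaries. Aged tissues might replace estrogen's support, or estrogen made outside the ovaries might sustain the cells. Neither has been shown, so do not call this growth estrogen-independent.

Young supplemented mice remain appropriate for studying estrogen-driven disease. Brain growth alone does not require aging, since UCD65 forms lesions in about half of young ovariectomized mice without estradiol. MCF7 colonizes the brain poorly or not at all at either age. Growth in aged hosts is not established for spontaneous metastasis, immunocompetent mice, or estrogen-blocking drugs.

1. Pilot your line without estradiol in aged and young ovariectomized mice for three to four months. If aged mice show more growth, plan from their rates. If young mice match or exceed them, aging may be unnecessary for growth. If neither develops disease, verify the cells in young supplemented mice. Without a pilot, plan for systemic disease.

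2. Treat age and estrogen status as separate variables. A workable design compares ovariectomized mice under 12 weeks, with and without estradiol, against unsupplemented mice over 52 weeks, with and without ovaries.

3. Budget for losing about a third of aged mice to age-related death, ranging from a fifth to a half per group. As a first estimate, inject N = k/(s × p) per group, where k is the number of affected survivors needed, s is survival, and p is incidence among survivors. With s = 0.65 and p = 0.8, 20 mice yield about ten.

4. Inject 500,000 luciferase-labeled cells into the left ventricle. Image head and body separately against tumor-free background. Even in a brain study, set humane endpoints for systemic burden, alongside 15% weight loss, neurological deficits, and difficulty eating or drinking.

5. Count brain lesions blind in six 20 μm sagittal H&E sections, 300 μm apart, from one hemisphere.

6. Interpret mechanisms by host. FGFR1 knockdown in UCD65 reduces only brain disease in young supplemented mice, but also reduces extracranial disease in aged unsupplemented mice. Either age or estrogen status could explain this. Include both hosts before calling a dependency brain-specific.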